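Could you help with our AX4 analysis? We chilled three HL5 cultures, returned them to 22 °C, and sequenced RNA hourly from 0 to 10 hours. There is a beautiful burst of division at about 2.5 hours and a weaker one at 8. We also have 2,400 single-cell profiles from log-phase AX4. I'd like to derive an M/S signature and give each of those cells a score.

I would build it from 5–7 hours versus 3 hours, excluding 0–2. Your beautiful burst poorly reflects the M/S program of undisturbed cells, possibly through cold stress. Expression also precedes division, so samples around that burst are rich in G2 growth transcripts and could flip your score.

First, rescale each adequately detected gene to a percentage of its normalized total over time. Bin by peak hour those whose maximum is more than 1.5 median absolute deviations above their median.

Next, cluster the log-phase cells separately and take markers with AUC above 0.8, looking for a cytokinesis cluster and a translation and respiration cluster. Test their overlap with each bin hypergeometrically, against genes measured in both datasets. My suggested hours rest on little data, so let these overlaps adjust them.

Then select genes peaking in the M/S window and significantly above the reference, and average their scaled expression per cell.

The signature should drop by about 8 hours and contain few ribosomal genes. Roughly 30% of cells may score high, probably including late G2. This classifier is unbenchmarked, so validate it with a PCNA reporter if you can.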